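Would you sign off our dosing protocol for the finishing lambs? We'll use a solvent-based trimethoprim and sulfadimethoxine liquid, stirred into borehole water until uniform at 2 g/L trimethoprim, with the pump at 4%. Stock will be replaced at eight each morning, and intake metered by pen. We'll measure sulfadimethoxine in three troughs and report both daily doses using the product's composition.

One step assumes that ingredients which enter the plumbing together also leave it together. Diluting a solvent-based product with water weakens the solvent's hold, and the less soluble ingredient can be lost while its companion flows on.

Under your conditions, sulfadimethoxine can be on target in a trough holding only about 5% of the intended trimethoprim, probably because of precipitation. Stirring until uniform is no assurance, as the gap can be there on the first day. Your report could credit the lambs with many times their real intake.

I'll sign once trimethoprim has a trough assay of its own. Test for both drugs in the stock and all three troughs just before eight, then at about nine, noon, four and eight in the evening. Work out each dose from that drug's concentrations and the metered intake. If trimethoprim stays low, try a thinner stock at a higher pump setting, and assay again.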